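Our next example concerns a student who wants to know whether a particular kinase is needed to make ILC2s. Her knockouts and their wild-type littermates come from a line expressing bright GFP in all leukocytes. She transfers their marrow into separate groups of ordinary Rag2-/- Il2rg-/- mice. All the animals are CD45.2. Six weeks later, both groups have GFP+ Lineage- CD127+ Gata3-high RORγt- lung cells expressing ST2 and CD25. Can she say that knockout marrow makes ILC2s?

Gate on GFP first, because that tells you whose cells you are counting. Set the boundary with an untransplanted lung, fixed and stained in the same way, and follow the green cells through the usual ILC2 gates.

When would a shared CD45 allele worry us? It would if we had nothing else to tell graft from recipient. These mice can keep a few immature lung cells of their own, some rich in Gata3 but without ST2 or CD25, and those could make a failed graft look productive. The evidence is only descriptive, and not everybody finds them. That same untransplanted lung lets you check in your facility.

But her cells are green, and the recipients have no GFP gene, so their origin is settled. They also carry ST2 and CD25, which demonstrates a mature phenotype. So yes, she can take the result at face value: knockout marrow makes ILC2s. To learn whether it does so efficiently, she confirms comparable B or T cell engraftment and compares absolute ILC2 numbers between the groups.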